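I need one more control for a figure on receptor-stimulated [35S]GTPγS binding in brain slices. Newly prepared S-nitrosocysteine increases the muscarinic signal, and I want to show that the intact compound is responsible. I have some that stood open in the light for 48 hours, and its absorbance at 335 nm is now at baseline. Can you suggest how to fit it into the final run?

Run it as a separate treatment, because baseline absorbance shows only that the donor is gone. Aged S-nitrosocysteine can nearly abolish receptor responses. The evidence is limited, so compare your stock with untreated and pH-matched vehicle sections across several receptors, subtracting each group's own basal binding. Include adenosine A1, which fresh donor largely spares. Accept the stock as a control only if it proves inactive. Establish specificity by reversing the fresh-donor effect with 1 mM dithiothreitol during labeling and reproducing it with fresh S-nitrosoglutathione.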